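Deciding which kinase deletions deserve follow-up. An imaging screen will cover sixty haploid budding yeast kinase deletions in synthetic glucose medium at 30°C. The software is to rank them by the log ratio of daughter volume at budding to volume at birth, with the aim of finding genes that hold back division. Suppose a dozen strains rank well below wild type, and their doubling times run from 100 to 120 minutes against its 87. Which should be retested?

Possible cause: The ranking may be picking out slow growers. For exponentially growing cells, that log ratio is specific growth rate multiplied by time in G1. Wild-type daughters do not make up for slower growth by waiting. At a given birth size, their average G1 barely changes across media with doubling times of 86–124 minutes, and many small deletion strains behave alike.

Fix: Rescore on minutes from birth to budding, using at least 100 daughters per strain. Avoid whole-strain averages, because slow cultures make smaller newborns and small newborns wait longer. You can instead find the birth-size range covering 80% of daughters in the mutant and in wild type, divide the shared stretch into ten equally wide bins, and average the mutant-minus-wild-type differences in median time.

Cross-check: Calculate volume gain in the same bins. Low gain with ordinary timing fits slow growth, while a short G1 with ordinary gain is probably a false hit. A short G1 together with low gain suggests a lost G1/S inhibitor, so retest those strains with 300 or more daughters apiece.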